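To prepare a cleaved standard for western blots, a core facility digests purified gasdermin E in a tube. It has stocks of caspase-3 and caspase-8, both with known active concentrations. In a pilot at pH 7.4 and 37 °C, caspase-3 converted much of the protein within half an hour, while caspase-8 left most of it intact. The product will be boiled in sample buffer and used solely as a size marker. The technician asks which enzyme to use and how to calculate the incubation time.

The incubation time can be derived from the way substrate is consumed. Well below Km, every intact molecule has the same chance of being cut per unit time. That chance is k × E, where k stands for kcat/Km and E is the active enzyme concentration. The intact share therefore decays exponentially, and the cleaved share after time t is f = 1 − exp(−k × E × t). A pilot gives k = −ln(1 − f)/(E × t), and reaching a target fraction F takes t = −ln(1 − F)/(k × E).

Since k depends on the buffer, a single pilot can mislead someone asking which protease acts inside acidified cells. Caspase-8 is sluggish on gasdermin E under standard conditions but distinctly better at pH 6.5, and it may take over from caspase-3 in such cells, although the evidence is still slight. That question would call for digests spanning the cells' measured pH. Here the product is only a size marker, and no claim about cells is being made. Both enzymes cut after Asp270 and give the same fragments, so the technician should simply use caspase-3 in the buffer that already works.

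First, measure f in an unsaturated pilot lane and calculate k. Second, choose the target conversion. For 99% cleavage, −ln(0.01) is about 4.6, so the required time is 4.6/(k × E), or nearly seven times as long as it takes to cut half the protein. Third, scale up the volume while keeping the pilot's concentrations, pH and temperature, and use fresh DTT. Incubate a small enzyme-free portion alongside to reveal unrelated breakdown. Fourth, check an aliquot on a gel at the calculated time. Enzymes can lose activity during incubation, so add more if intact protein remains. Finally, boil the product in sample buffer, freeze it in aliquots, and record the enzyme, time and pH on the batch sheet.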